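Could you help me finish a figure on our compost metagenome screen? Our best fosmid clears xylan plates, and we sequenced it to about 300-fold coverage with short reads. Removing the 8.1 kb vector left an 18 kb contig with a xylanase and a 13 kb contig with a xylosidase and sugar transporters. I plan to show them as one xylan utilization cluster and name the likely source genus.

The figure depends on whether those contigs were neighbors before cloning. One fosmid can hold two independent inserts alternating with two backbones, an arrangement lost when short reads are assembled and vector is discarded. Your 31 kb would make a circle of 39.1 or 47.2 kb, and lambda packages either.

First, restreak the clone. In its raw reads, four contig ends adjoining vector would favor two inserts, while two would favor one. This is an untested geometric clue, so follow it up.

The deciding experiment is long-read sequencing with vector kept in the assembly. Accept the circle only when reads traverse each backbone and reach unique sequence on both sides. Confirm it with an enzyme cutting only once per backbone, which should release one fragment or two, totaling the assembled length.

A direct join supports your single diagram. If vector divides the contigs, draw two panels, assign genera separately, flag possibly truncated edge genes and subclone to locate the activity. For now, the legend should state that linkage is unresolved.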